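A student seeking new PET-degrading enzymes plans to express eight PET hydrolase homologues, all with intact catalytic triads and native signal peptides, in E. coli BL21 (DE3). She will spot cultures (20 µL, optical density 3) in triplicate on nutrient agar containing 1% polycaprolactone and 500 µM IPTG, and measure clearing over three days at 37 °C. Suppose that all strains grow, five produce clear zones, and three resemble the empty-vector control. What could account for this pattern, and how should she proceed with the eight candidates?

A clear zone requires an enzyme to be expressed, fold, escape from the cells and hydrolyse the polymer. Since all strains grew and the empty vector provides the baseline, five candidates have evidently met these requirements.

Could the other three degrade PET but not polycaprolactone? That would require an unusual specificity. PET hydrolases are cutinase-like enzymes with exposed active sites, and flexible, aliphatic polycaprolactone is generally much easier for them to attack than rigid, aromatic PET. The substitute is therefore unlikely to explain the negatives. More probable causes are poor expression, misfolding, inefficient export with a foreign signal peptide, or instability at 37 °C. An intact triad also does not guarantee polyesterase activity.

She should take the five positives forward as active polyester hydrolases, purify them, and test them on PET, measuring released terephthalate and mono(2-hydroxyethyl) terephthalate by HPLC. The other three are lower priority: she should record them as negative under these conditions and, if she wants more candidates, check soluble expression and retry them at a lower temperature.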